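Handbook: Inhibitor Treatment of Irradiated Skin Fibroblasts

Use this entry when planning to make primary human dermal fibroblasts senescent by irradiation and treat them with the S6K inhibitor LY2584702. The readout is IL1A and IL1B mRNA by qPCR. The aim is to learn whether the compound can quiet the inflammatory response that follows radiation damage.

1. Pilot the cytokine readout before scaling up. In RAS-induced senescent IMR90 cells, this drug suppresses phospho-S6 but reduces IL1A and IL1B only marginally, less than S6K knockdown does. Whether irradiated skin cells behave likewise is an open question.

2. Schedule vehicle, drug, scrambled siRNA and combined S6K1/2 siRNA together. Start with 2 μM drug, refreshed every two days. The knockdown helps distinguish a weak compound from a response that doesn't need S6K.

3. Include 25 nM Torin1. This mTOR inhibitor lowers both transcripts in the RAS model, making it a sensible comparator, though it isn't selective for S6K.

4. Read phospho-S6 and both transcripts on the same day. The blot verifies drug action, while qPCR answers your question.

5. Check the controls. Adjust dosing if phospho-S6 survives the drug. If knockdown or Torin1 leaves cytokines unchanged, verify depletion and the assay before interpreting anything.

6. Set replicate numbers from the drug's measured cytokine effect. If it is too small for your purpose and knockdown works well, proceed with knockdown.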